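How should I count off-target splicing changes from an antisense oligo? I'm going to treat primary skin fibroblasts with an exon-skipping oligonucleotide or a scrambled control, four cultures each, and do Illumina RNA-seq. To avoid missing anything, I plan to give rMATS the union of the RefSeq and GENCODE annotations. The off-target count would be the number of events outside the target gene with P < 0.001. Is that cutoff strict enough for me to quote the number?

No cutoff alone will make that number safe. rMATS builds candidate events from your annotation, including isoforms that fibroblasts never express. These can lengthen the significant list considerably, adding real changes along with structures that aren't in the cells. The false candidates perhaps become significant by picking up changing reads from exons or junctions shared with expressed transcripts.

For scale, in spike-in RNA with a padded annotation, something like a fifth of calls can be false at your threshold. The share in fibroblasts could be quite different, so don't use that as a correction factor. Do this instead:

1. Build an annotation of isoforms expressed in either the treated or the control cultures. Using controls alone would drop isoforms that the oligo induces.
2. Run rMATS on the same BAMs with that annotation and with your union.
3. Match events by coordinates and pull out those significant only with the union.
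4. Inspect about 20 for split reads over all their defining junctions. For a skipped exon, check the upstream inclusion junction, the downstream one and the skip.

Resist simply quoting the smaller count. Some of the extra calls can be real, and aggressive pruning loses true events, which would make your oligo look cleaner than it is.

If many of the 20 lack support, one option is EventPointer BAM. It is around 30 times slower, but its counts are stable and it makes fewer false calls when the annotation has surplus isoforms. SUPPA2 and EventPointer ST also avoid false structures, but they can't find unannotated events, which an oligo might well cause.

Within rMATS, it may help to require split-read or long-read evidence for both paths of every event, though treat that as an experiment in filtering. Pool treated and control reads so that complete switches pass.

Quote the union count if the extras are rare or well supported. Otherwise, recount with EventPointer BAM and confirm the worrying off-targets by RT-PCR.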